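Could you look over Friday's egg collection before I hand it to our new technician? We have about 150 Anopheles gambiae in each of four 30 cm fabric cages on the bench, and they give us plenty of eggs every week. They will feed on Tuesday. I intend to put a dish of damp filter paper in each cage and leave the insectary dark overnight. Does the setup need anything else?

Your plan is fine as it stands. Darkness becomes a problem in walk-in cages with reflective floors, where females often lay on the metal unless a dim lamp picks out the dish. Your cages are only 30 cm across and already yield well, so no lamp is needed.

Have the technician put the dishes in before dusk on Friday, with a soaked sponge under each paper to keep it wet. Let the lights go off as normal. On Saturday morning, remove the dishes, label them by cage and set the eggs to hatch.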